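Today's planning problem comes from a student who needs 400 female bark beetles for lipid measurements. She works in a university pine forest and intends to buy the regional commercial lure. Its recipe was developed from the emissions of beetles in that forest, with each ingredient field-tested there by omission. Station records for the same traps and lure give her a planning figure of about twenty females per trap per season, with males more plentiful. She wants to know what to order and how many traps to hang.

Now, when would we hesitate over a regional lure? We would hesitate when pheromones vary across a species' range and the recipe may reflect some other population. Spruce beetle in New Brunswick is the case to remember. The standard bait there contains frontalin, yet the beetles are better matched by MCOL, seudenol and spruce terpenes without it. In such circumstances you build blends from local emissions and try leaving out the classic ingredient, since a mismatch can cost most of your potential catch.

But look at where this student's recipe came from. It was based on the very population she will trap, and its ingredients have already been checked there. She has no geographic mismatch to correct, and another season of blend comparisons would repeat finished work.

So she should order the commercial lure. Divide 400 females by twenty per trap, and you get twenty traps. She might hang twenty-five to allow for spills and a weaker flight. She spaces them at least 15 m apart in infested stands, empties them regularly, and confirms species and sex before measuring lipids.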